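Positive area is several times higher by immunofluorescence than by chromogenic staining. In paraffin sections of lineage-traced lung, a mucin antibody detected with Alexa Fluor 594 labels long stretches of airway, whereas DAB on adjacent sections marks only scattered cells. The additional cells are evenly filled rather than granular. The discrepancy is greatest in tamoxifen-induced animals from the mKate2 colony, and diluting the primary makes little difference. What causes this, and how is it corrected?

The extra area is most likely mKate2 fluorescence from the lineage-labelled cells. Fluorescent proteins are often assumed to be destroyed by paraffin processing, but mKate2 can persist, and its excitation and emission peaks (about 588 and 633 nm) fall within the Alexa 594 channel. A cytoplasmic reporter fills cells evenly, follows tamoxifen induction and ignores primary dilution, whereas stored mucin is granular and usually apical. The scattered DAB pattern is therefore probably the accurate one.

To confirm, take sections from an induced reporter animal and a reporter-negative animal, ideally also given tamoxifen, through dewaxing and retrieval. Mount with DAPI only and image at the original exposure. The same long stretches appearing only in the reporter animal identify the source. Uninduced carriers are less reliable negatives, because CreER can recombine without tamoxifen.

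Two less likely causes can be checked in the same run. Signal in both animals and several channels indicates autofluorescence, which is appreciable in airway epithelium and weaker in far-red. Signal that appears only on an additional secondary-only section indicates nonspecific binding, particularly with anti-mouse reagents, and calls for a mouse-on-mouse block or a directly conjugated primary.

The correction is to detect the mucin with Alexa 647, at about 1:500, with the primary back at its validated dilution. Use excitation near 640 nm and check that the antibody-free section is dark in that channel, since broad filters can admit some mKate2. Alexa 488 also works for an abundant mucin if green background is acceptable. Restain every group the same way and verify against adjacent DAB sections, expecting the same cell distribution rather than identical areas. If neither channel is clean, quantify by DAB, supported by Alcian blue-PAS.

The existing 594 measurements should be replaced rather than rescued by thresholding, because the error tracks labelling efficiency. Any apparent colocalisation of mucin with the lineage label also needs reassessing, as the reporter may have been counted as both.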